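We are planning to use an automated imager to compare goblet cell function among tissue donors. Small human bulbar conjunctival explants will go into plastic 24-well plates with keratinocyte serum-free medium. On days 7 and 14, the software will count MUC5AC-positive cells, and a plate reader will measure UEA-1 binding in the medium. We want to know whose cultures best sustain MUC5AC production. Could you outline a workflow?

Base the comparison on a blot for full-size MUC5AC, with each donor's fresh cells as the reference. Under your culture conditions, positive cells and mucin release persist to day 14, when the transcript can no longer be detected and lysates have lost almost all the full-size protein. Automated counting relies on that same stain, so both planned readouts could make a depleted culture look productive.

1. When tissue arrives, isolate cells from one portion with dispase. Freeze lysate and RNA, and keep some cells for staining. This reference cannot be recovered after everything is plated.

2. Plate enough sister wells to collect protein, RNA and images separately on days 7 and 14.

3. Reduce the lysates and load 12 µg of protein per lane on a 3–8% Tris-acetate gel, keeping each donor's samples together. Transfer and probe for MUC5AC.

4. Quantify the smear around 500 kDa per microgram loaded. Divide by the fresh-cell value and multiply by 100. Leave out smaller MUC5AC bands, MUC2 and MUC6, since they are unreliable guides to their declining transcripts.

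5. Measure MUC5AC mRNA against fresh cells by RT-qPCR, normalizing to CYC1, ATP5B, RPL13A and TOP1. Expect about a thousandfold drop in the first week or so.

6. Run the UEA-1 assay separately on lysate and supernatant on both days, dividing by total protein. This follows stored and released mucin without identifying MUC5AC or demonstrating new synthesis.

7. Check the imager on one donor's fresh and day-14 cells, including a control without primary antibody. If mRNA falls much further than the positive fraction, the counts overstate production.

Keep the images for locating cells and describing their shape. Compare donors by the percentage of full-size protein remaining, and if it is close to zero for all of them, report that none sustained production.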